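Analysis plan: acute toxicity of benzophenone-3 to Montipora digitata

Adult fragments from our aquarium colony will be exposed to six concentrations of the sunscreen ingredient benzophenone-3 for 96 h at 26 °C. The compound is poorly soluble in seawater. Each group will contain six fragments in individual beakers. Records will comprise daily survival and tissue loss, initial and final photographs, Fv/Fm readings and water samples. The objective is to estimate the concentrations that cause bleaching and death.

**Exposure.** The primary analysis will use fragments dosed without solvent. Dimethylformamide (DMF) can trigger ejection of mesenterial filaments, the digestive threads, at less than the customary 100 µL/L. Survival, tissue loss, bleaching and Fv/Fm can appear unaffected at around fifteenfold that amount, so a conventional solvent control would not exclude carrier stress.

Excess compound will be stirred with seawater in glass at 26 °C for at least 48 h and left for at least one hour. The central 80% will be removed by glass pipette, avoiding particles. This saturated stock will be diluted with seawater at spacings chosen from a pilot.

**Contingency.** Any unavoidable DMF will be equalized at about 6 µL/L or less. No safe dose is known, and untreated fragments occasionally eject filaments. We will therefore score ejection and deep polyp retraction by stereomicroscope in both seawater and solvent controls. A higher frequency with solvent will mark the run as potentially confounded and prompt a reduction.

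**Concentrations.** Solutions will be renewed at 48 h, or more often if analysis of fresh and aged water shows losses above 20%. Recovery will equal 100 × measured/nominal. Outside 80–120%, measured means will replace nominal values. This compound can fall short by a quarter to a half, which would make it seem less toxic.

**Bleaching.** Each fragment's increase in greyscale brightness between standardized photographs will be scaled across the experiment as 100 × (value − minimum)/(maximum − minimum). This score does not express pigment loss.

**Validity.** We will apply proposed criteria requiring negative controls to have no deaths, no more than one fragment with tissue loss, initial Fv/Fm of 0.45 or above, and bleaching of 30% or below. Copper at 38 µg/L nominal (80 µg/L CuCl₂) should cause bleaching while sparing survival and Fv/Fm.

**Reporting.** We will estimate the bleaching EC50 and the LC50 with confidence intervals, and draw conclusions from the lower.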